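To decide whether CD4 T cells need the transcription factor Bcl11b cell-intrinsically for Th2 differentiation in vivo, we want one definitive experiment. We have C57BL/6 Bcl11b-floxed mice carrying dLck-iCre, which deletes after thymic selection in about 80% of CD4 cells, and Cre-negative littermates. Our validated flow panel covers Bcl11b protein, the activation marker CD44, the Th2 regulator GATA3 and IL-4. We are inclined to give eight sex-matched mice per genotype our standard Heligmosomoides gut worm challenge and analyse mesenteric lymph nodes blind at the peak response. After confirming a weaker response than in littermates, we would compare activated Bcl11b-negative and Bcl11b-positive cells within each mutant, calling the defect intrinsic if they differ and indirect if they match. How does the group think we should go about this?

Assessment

The cells that escape deletion are attractive controls because they share a lymph node with the deleted cells. Misclassifying them would blur a difference, but validated Bcl11b protein staining largely settles that. Abnormal thymic selection could imitate a differentiation defect, but this Cre acts afterwards, so we can set that aside too.

What would a match mean, though? Th2 differentiation is partly collective, because responding T cells supply IL-4 and IL-2 that reinforce GATA3 and cytokine production in their neighbours. If Bcl11b is needed intrinsically, about 80% of CD4 cells could fail to contribute. The remaining 20% might then lack the support to differentiate, leaving both populations equally poor. We would call the defect indirect when its cause was intrinsic. Confirming a weaker response than in littermates would not help, since both explanations predict it. We need to see deleted cells surrounded by a healthy response.

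A difference could also mislead, because escapees need not be a random sample. This driver deletes less efficiently in regulatory T cells, which expand during Heligmosomoides infection and are often CD44-high. Our activated Bcl11b-positive gate could therefore contain a different mixture of cell types, creating or concealing a gap that the present panel could not explain.

Transferring naive cells into normal hosts would restore the environment, but few would be worm-specific. Mixed marrow chimeras would supply more responders while letting wild-type cells dominate.

The risk of a false indirect verdict is substantial enough that we should make chimeras our one experiment, using roughly 80% congenically marked wild-type marrow and 20% mutant or Cre-negative littermate marrow, distinguishable from the host. After reconstitution, we would challenge and analyse blind as planned, excluding Foxp3-positive cells and confirming that the wild-type majority responds normally. If deleted cells still fall short of their littermate-derived counterparts in GATA3 and IL-4, we can be confident that the requirement is intrinsic. If they recover, the defect in intact mutants is probably indirect.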